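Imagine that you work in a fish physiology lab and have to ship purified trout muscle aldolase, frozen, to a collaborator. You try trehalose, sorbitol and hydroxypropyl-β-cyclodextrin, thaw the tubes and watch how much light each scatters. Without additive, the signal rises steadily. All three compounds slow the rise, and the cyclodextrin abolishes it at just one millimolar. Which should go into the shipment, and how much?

Most people pick whatever flattens the curve at the lowest dose, but that rewards stopping aggregate growth, which can happen without saving any protein. Remember when you switched on the instrument. The freezing was over. Nearly all your aldolase could already be in micron-sized clumps, and clumps that stay the same size give a steady signal.

Does that make one millimolar useless? You don't know that either. Even smaller amounts help certain proteins, while another may need tens of millimolar. The reason is untested, so you have to measure.

Freeze each of your three additives with the protein, from well below one millimolar up to tens or hundreds. Thaw, spin hard, and read the protein absorbance of the supernatant. Divide by the absorbance of never-frozen protein and subtract the result from one. That is the fraction precipitated, and you want the dose that brings it to zero. Be ready for the ranking to change, because a weak performer in the light beam may keep protein dissolved very well. Then check folding and activity, since solubility guarantees neither.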